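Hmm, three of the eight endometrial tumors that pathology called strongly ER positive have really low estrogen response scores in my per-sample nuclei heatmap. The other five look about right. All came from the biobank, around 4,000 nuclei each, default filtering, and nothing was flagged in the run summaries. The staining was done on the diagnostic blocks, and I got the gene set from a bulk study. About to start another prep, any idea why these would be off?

My best bet is that those three frozen pieces contain little tumor, so myometrium, stroma or immune nuclei are diluting the sample average. Before the next prep, cluster the existing data and rescore only the tumor epithelium, using EPCAM, PAX8 and keratins to find it. Plot ESR1, PGR and GREB1 alongside counts per nucleus, which should separate most of these possibilities.

1. The pieces are low in tumor. If the epithelial fraction is small but its score looks normal, you have your answer. Use epithelial pseudobulks for the heatmap, and request another piece if fewer than about 100 tumor nuclei remain.
2. The tumor nuclei are poor quality or were filtered out. Run summaries can hide this, so compare epithelial gene counts and ambient RNA with the five good samples, and inspect the discarded barcodes. Set thresholds per sample, and shorten the lysis next time if nuclei look damaged.
3. The score is misleading. Many estrogen response sets come from breast cancer cells and include genes poorly captured in nuclei. Suspect this if PGR and GREB1 look fine despite a low score, and use well-detected endometrial targets instead. Check the unscaled values too, because row scaling makes some samples look low even when all eight are positive.
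4. The difference is real. Staining shows that the receptor is present, but signaling can still be weak. Good nuclei with ESR1 but few targets would fit that, so check the PR stain and any progestin or other hormonal treatment between biopsy and surgery. If ESR1 is also low, the banked piece may come from a different region than the diagnostic block.

I wouldn't change the protocol unless the second check points to it. For the next prep, cut an H&E section from the actual frozen piece to confirm tumor content, and save an adjacent one for ER staining. The same stains on leftovers from these three are your best fallback if the data don't settle it.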